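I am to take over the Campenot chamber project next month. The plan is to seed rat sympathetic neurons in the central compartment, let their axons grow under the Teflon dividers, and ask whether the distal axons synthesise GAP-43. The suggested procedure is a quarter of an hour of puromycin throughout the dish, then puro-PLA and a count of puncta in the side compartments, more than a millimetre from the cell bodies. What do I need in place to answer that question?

I need to control which part of the neuron receives the label. The millimetre is tempting as an argument, but rat cortical neurons in microfluidic chambers show why I cannot lean on it. There, 15 minutes of puromycin on the somatic side alone yields Rtn-1C puncta in axons beyond 750-µm grooves. Labelled peptides may move down the axon, or the drug may spread to axonal ribosomes, and neither route is proven.

Whether the same applies to GAP-43, sympathetic neurons or Teflon dividers is an open question. I will start from the cortical recipe and measure crossover in my own dishes.

First, the test dishes will get 1.8 µM puromycin in the side compartments only, for 15 minutes, with immediate fixation. This is the change that matters most, because labelling the entire dish would leave the source of each punctum ambiguous.

Second, I will image the central compartment of every test dish. I need virtually unlabelled cell bodies before I can interpret the axons.

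Third, I will define background by giving the side compartments of parallel dishes 40 nM emetine for 90 minutes ahead of the pulse.

Fourth, I will check specificity by applying GAP-43 siRNA to the side compartments alone for 24 hours. That should lower the count.

Fifth, sister dishes will get puromycin only in the centre, and I will image both centre and sides. Any axonal signal above background is crossover in this design. I expect direct treatment of axons to give a stronger signal.

If the cell bodies light up in my test dishes, I will check the seals and repeat before claiming anything. If they stay virtually clear and the axons exceed the emetine level, I will report local synthesis of GAP-43. I will ask for enough dishes to run all four conditions from one dissection.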